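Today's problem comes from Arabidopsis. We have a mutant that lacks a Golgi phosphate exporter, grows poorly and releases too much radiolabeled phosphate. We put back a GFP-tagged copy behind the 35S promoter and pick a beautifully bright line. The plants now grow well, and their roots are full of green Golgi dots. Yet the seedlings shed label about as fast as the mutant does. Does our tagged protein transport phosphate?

You cannot tell from this line. Without the exporter, phosphate apparently stays in the lumen and gets secreted. With a huge excess, release can be just as high, probably because a little protein reaches the plasma membrane and lets phosphate out. Neither good growth nor bright dots excludes that. So make at least two native-promoter lines, confirm that their transcript levels are near normal, and assay them beside mutant and wild type. Normal efflux there means the fusion works. Your bright line belongs to a separate, gain-of-function experiment.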